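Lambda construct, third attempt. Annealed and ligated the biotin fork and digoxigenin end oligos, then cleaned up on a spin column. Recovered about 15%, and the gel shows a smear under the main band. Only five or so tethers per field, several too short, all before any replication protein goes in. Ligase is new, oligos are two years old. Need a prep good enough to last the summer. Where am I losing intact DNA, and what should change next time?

The spin column is the likeliest culprit. Ordinary silica columns retain and shear 48.5 kb DNA, explaining the low yield, smear and short tethers together. Replace it with gravity gel filtration on Sepharose 4B in TE with 100 mM NaCl, collecting the void peak. Use wide-bore tips and never vortex.

Next most likely is damaged starting DNA or breakage during heating. Run equal masses of stock, ligated and purified DNA slowly on 0.4% agarose, or a pulsed-field gel if available, and see where the smear begins. Replace smeared stock, and anneal by heating to 65 °C for five to ten minutes and cooling slowly.

Poor end labelling could also reduce tether numbers, although it would not cause the smear. Frozen oligos usually survive two years, but confirm that those needing a 5′ phosphate have one, and use fresh ligase buffer because its ATP deteriorates. Add oligos for the two ends sequentially, at about tenfold and then a hundredfold excess, since they can pair with each other.

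Try 5 to 10 µg first. If the DNA is intact but tethers remain scarce, test the surface with a known good construct, then reorder the oligos if it passes. Once it works, scale up, keep a working tube at 4 °C, and freeze the rest in aliquots to thaw once.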